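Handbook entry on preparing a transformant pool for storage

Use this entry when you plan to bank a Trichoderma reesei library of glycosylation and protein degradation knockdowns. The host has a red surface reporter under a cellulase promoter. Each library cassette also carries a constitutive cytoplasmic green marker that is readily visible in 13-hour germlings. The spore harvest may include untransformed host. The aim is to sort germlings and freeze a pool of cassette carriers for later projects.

Ordinary germling sorting suits this job. Libraries of this type can mislead when early surface fluorescence is used to find hypersecretors, because they can resemble the parent at 13 hours. That search may require protoplasts made after 72 hours on cellulose. Here the sort only asks whether the cassette is present, and the green marker already shows that in germlings.

1. Germinate the pool and the untransformed host for 13 hours under the same conditions, so that their background fluorescence is comparable.
2. Filter the samples and gate for single germlings, because clumps can carry untransformed cells into the collection tube.
3. Set the green threshold above the host's background, so that it separates carriers from noncarriers.
4. Collect green germlings regardless of their red intensity, since the bank should retain the library's diversity.
5. Collect many times more germlings than there are library members, to avoid losing rare constructs.
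6. Grow the collection to spores and recheck a germinated sample to verify its purity.

If that sample is green, freeze the pool.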